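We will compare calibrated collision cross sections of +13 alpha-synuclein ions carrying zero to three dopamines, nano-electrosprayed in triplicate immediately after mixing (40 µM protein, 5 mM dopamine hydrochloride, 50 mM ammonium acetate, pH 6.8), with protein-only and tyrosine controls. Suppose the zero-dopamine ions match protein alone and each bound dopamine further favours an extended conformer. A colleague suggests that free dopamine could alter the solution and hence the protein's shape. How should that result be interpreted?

From the moment of mixing, every protein molecule experiences the same free dopamine, chloride and pH. The added salt raises ionic strength by only about 10%. If this environment reshaped the protein enough to explain the trend, ions carrying no dopamine should shift too. They match protein alone, and a bulk change would not readily produce steps that follow occupancy within one spectrum.

During the following minutes in the emitter, dopamine can begin to oxidise and eventually modify the protein. At pH 6.8 with immediate spraying, little conversion is expected. Intact dopamine increments of about 153 Da and agreement between early and late scans would confirm this.

The molecule then passes through a shrinking droplet and loses its water. At 5 mM, some dopamine can be deposited on it during drying, and the shape of a +13 ion depends strongly on charge repulsion. Comparing one charge state holds total charge constant, and added bulk of at most about 3% by mass would not itself explain a switch between conformers. Tyrosine checks for generic adduct effects, although its different charge makes it an imperfect match. These points limit extrapolation to solution affinity or dimensions without removing the trend.

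Provided tyrosine does not reproduce it, the result should be read as an occupancy-dependent association between bound dopamine and the extended +13 conformer. The colleague's bulk-solution explanation is unlikely. Whether dopamine induces extension or prefers already extended molecules remains open, and the same change in solution would need separate confirmation.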